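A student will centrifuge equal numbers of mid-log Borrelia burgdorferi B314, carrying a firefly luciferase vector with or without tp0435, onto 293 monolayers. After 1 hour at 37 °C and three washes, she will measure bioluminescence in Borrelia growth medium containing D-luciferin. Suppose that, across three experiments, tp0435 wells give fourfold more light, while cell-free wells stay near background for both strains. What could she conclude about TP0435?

Comparing light between wells assumes that a bacterium of either strain glows about equally. Luciferase does depend on ATP, oxygen and pH, but both strains are harvested at mid-log phase, handled alike and read in the same buffered medium over the same cell type. These influences should largely cancel. To explain the result, TP0435 would have to quadruple the output per bacterium, whereas the burden of an extra lipoprotein would more probably leave it unchanged or lower it. A difference in vector copy number or luciferase expression is possible, but is also unlikely to be that large. Reading an aliquot of each counted inoculum would confirm this easily.

General stickiness is another possibility, since centrifugation drives bacteria onto the bottom of the well. However, the cell-free wells remain near background for both strains, so binding to plastic or incomplete washing cannot account for the difference. One hour is also too short for growth to contribute.

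She can reasonably conclude that expressing TP0435 increases attachment of B314 to 293 cells, by roughly fourfold under these conditions. This supports an adhesin role, although it does not establish that TP0435 binds a host receptor directly or acts the same way in Treponema pallidum.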